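An unchanged blot seems to say that the kinase Akt leaves a protein complex alone. Yet Akt binds only a tiny share of the complexes, and a large change in those is lost when all are collected together.

Similarly, trypanosomes fed carbon-13 acetate appear to make no fatty acids, though radioactive tracing shows that they do. A big unlabelled reserve, partly scavenged from serum, probably dilutes the new product.

In each, the bulk speaks over the fraction of interest.

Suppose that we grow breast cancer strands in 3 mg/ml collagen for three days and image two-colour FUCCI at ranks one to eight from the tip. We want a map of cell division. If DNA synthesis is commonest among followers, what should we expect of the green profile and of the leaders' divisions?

Green also gathers unlike fractions into one reading, which can flatten a trend in either.

| Case | Of interest | Masked by |
|---|---|---|
| Blot | Akt-bound complexes | Other complexes |
| Lipids | New fatty acids | Probably the reserve |
| Strand | G2 cells | S cells |

Unlike a passive background, S may slope against G2. Green could therefore look level or favour followers, understating division at the tip.

The analogies cannot supply the reason, which is that cells can replicate at the rear and shift forward during G2. Leaders may then divide most despite the weakest EdU labelling. Laboratories differ on this, so verify it. Measure S with EdU and G2 by cytoplasmic cyclin B1 without phospho-histone H3, and look for G2/S increasing toward rank one. Then count live divisions per cell-hour at each rank.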